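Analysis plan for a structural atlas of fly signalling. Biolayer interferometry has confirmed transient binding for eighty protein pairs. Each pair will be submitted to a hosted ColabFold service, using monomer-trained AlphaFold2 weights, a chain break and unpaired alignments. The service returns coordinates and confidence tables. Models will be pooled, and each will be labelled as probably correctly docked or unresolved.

Such models are customarily filtered by pTM or interface pLDDT, but both separate near-native from incorrect poses less cleanly than interface energy. We will therefore apply Rosetta FastRelax to remove clashes, with backbone and side-chain coordinate constraints and no ramping. Our primary score will be InterfaceAnalyzer's REF15 cross-interface energy, with about −16 Rosetta units or lower provisionally labelled correct. Confidence will provide supporting evidence only. Because findings elsewhere are mixed, we will first compare these scores and recalibrate the threshold using similar complexes with experimental structures.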